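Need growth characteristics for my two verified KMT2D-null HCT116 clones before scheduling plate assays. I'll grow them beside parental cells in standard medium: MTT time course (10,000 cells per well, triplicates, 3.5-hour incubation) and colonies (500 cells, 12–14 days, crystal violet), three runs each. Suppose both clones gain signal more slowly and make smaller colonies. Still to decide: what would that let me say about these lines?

MTT signal tracks the amount of metabolically active cells, while crystal violet shows colony growth independently of dye reduction. Agreement between them, in both clones over three runs, makes slower expansion a sound reading. Might the difference disappear in a tumour? It could, but I'm scheduling plate assays, so growth in this medium is exactly what I need to know.

I can say that both KMT2D-null lines grow more slowly than parental HCT116 under standard culture conditions. I'll estimate doubling times from the exponential part of each MTT curve, then seed the clones more densely or allow them longer to reach comparable confluence and colony size.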